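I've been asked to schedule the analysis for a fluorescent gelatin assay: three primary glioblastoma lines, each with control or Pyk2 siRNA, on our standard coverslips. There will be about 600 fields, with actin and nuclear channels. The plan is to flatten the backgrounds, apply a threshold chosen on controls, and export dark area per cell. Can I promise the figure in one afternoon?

That schedule has nobody looking at the film after it has been used. Thin layers can come unstuck under stresses that they never met during preparation, and absence is easily read as breakdown. I remember that never-dried molybdenum disulfide coatings can float off filtration membranes, probably from poor contact with the support, so that peeling might be blamed on oxidation.

My equivalent would be cells dragging gelatin aside while the macro records digestion. I could end up reporting that Pyk2 is dispensable, or even protective.

Pyk2 knockdown is known to produce folds and tears in some primary glioblastoma lines, probably through increased tension, even when the control coverslips are fine. So I'll book time for blind inspection of raw gelatin and actin in all six conditions, before any flattening. I'll outline sharp holes and their bright, crumpled margins, omit them from background and degradation measurements, and count nuclei only in scorable regions. Torn area and excluded cells get their own columns before I threshold anything.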